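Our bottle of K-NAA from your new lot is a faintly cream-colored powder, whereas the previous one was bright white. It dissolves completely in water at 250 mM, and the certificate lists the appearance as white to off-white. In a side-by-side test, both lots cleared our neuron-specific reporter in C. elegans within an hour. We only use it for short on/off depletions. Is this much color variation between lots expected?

Yes, that much variation is normal, and the new lot is fine to use. Faint cream falls within the certificate's white to off-white range. Small differences in crystal size, drying or trace colored impurities can shift the shade of a powder without meaningfully changing its potency.

Your own checks are more informative than the color. The powder dissolves completely at 250 mM and clears your reporter within an hour, just as the old lot does, so carry on at your usual concentration and timing.

Keep the powder tightly capped, dry and away from light, and note the lot number in your records as usual. It would only be worth contacting the supplier if it darkened markedly in storage, stopped dissolving fully or began depleting more slowly.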